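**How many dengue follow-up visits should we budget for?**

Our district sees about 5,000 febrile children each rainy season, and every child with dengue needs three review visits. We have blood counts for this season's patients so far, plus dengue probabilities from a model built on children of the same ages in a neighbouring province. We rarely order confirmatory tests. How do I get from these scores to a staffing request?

First, get laboratory diagnoses for about 400 children, picked randomly across the season regardless of score. With positive fraction π, budget 5,000 × π × 3 visits. Sampling uncertainty will be about ±750 visits, and you can update a provisional budget as results arrive.

Scores alone cannot reliably supply π. Their average leans towards the other province's prevalence, while corrections such as expectation-maximisation can do worse by magnifying small local differences in blood counts. Every ten percentage points of error puts your request out by 1,500 visits.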